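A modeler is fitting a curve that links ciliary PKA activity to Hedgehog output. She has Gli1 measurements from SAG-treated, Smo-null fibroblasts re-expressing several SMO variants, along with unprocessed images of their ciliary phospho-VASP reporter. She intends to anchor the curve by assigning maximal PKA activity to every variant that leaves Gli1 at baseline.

Reporter phosphorylation reflects ciliary kinase and phosphatase activity. Gli1 induction requires further steps, any of which can fail. Absent transcription therefore cannot fix the reporter's value. Indeed, W622A/R632A/R633A suppresses the reporter without inducing Gli1, whereas A635S, designed to make SMO's pseudosubstrate a substrate, also lacks induction but suppresses less.

It follows that each variant needs two measured coordinates: Gli1 mRNA, and background-corrected ciliary phospho-VASP divided by background-corrected GFP. Findings vary between laboratories, so check both mutants against your wild-type and null cells before fitting any single curve.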